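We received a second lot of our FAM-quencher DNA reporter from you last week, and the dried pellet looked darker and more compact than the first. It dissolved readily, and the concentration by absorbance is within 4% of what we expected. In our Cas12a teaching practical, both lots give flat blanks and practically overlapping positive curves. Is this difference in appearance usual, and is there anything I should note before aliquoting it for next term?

Yes, that difference is usual, and your results show that the new lot is fine to use. Dried oligos can form anything from a thin film to a compact pellet depending on how they dry, and the same amount of dye and quencher looks darker when packed into a smaller spot. A concentration within 4% is ordinary measurement variation, while flat blanks and overlapping positive curves show that the reporter is well quenched and is being cleaved as it should be.

For next term, keep a concentrated stock, typically 100 µM, in nuclease-free 10 mM Tris at pH 8 with 0.1 mM EDTA. If you have already dissolved it in nuclease-free water, that will also keep well frozen. Mix, spin down and divide it into enough for one practical per tube, allowing about 20% extra for student pipetting. Store the tubes at −20 °C in the dark, since FAM bleaches, and make working dilutions on the day.

Label them with the lot number, concentration and date, and save your comparison curves with the reader settings as a reference for whoever runs the class next.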